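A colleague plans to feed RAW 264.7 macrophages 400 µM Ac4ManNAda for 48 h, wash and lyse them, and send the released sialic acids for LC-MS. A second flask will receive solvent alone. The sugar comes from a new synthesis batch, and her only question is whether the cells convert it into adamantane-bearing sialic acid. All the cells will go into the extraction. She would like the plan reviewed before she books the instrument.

Process the solvent-only flask exactly like the fed one, because the answer rests on finding a product in one extract that is absent from the other. Her plan already provides that comparison.

This dose and cell line would need more thought in a functional assay. The treatment activates RAW 264.7 cells, bringing CD86, F-actin and migration to roughly LPS levels with no cyclodextrin present. Anyone comparing tumor-cell capture by labeled and unlabeled macrophages would therefore be mixing activation with host-guest binding. Here, however, every cell is lysed, and the question is one of chemical identity. Activation cannot put an adamantane group on sialic acid in cells that were never given one.

The ordinary workflow is sufficient:

1. Wash both cultures thoroughly to remove free sugar, then lyse them.
2. Match the samples by protein content. Labeling slows growth, so equal seeding will not ensure equal material.
3. Release the sialic acids by mild acid hydrolysis, handling both samples together.
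4. Clean up the extracts and derivatize them with DMB if that is the facility's usual procedure. Carry a reagent blank through as well.
5. Inject the blank and the solvent control before the fed sample to avoid carryover. Extend the gradient far enough to elute a product more hydrophobic than natural sialic acid.
6. Confirm that natural sialic acid appears in both cell extracts, which shows that the preparation worked.
7. Search for the calculated mass of the tagged product, allowing for any derivatization, and check its fragments.

Activation staining and extra treatment groups would not change how these spectra are read. She should book the instrument as planned, and accept a peak with the expected mass and fragments, present only in the fed sample, as evidence of conversion.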